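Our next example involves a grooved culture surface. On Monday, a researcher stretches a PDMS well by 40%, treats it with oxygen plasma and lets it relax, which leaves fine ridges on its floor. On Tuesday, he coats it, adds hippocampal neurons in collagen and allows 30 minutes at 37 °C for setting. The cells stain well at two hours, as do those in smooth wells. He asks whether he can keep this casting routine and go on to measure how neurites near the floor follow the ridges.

Ask yourselves what was in the well when the silicone sprang back. Trouble arises when a stretched mould is released with neurons already inside set collagen. The network gets squeezed, and most of those neurons can be dead three days later, however good the early stain. That is why people who align collagen by releasing a mould do so at around five minutes, before it has solidified.

Here the well was empty. It relaxed on Monday, and the cells arrived on Tuesday, so their gel set in a container that had finished moving. The ridges belong to the silicone and are no sign of buckled collagen.

So he can keep his routine, including the full setting time, and read the stain as ordinary evidence that the cells survived casting. Once neurites have grown, he images those near the floor, measures each angle θ from the ridges, and averages cos(2θ). Zero tells him there is no net alignment, and one means they follow perfectly. The smooth wells give him his baseline.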